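When does a correction spoil a ranking?

Some protein interaction screens divide each pair's light output by control signals that represent protein abundance. Background light can rise more slowly than this divisor, so abundant pairs are overcorrected and real partners sink down the list.

Bacterial promoters, which drive gene expression, are often rated against a standard promoter. The regulator LuxR and its inducer can together repress that standard, by an unknown mechanism, making the test promoter look stronger than it is.

In both, the divisor behaves differently from what the calculation assumes.

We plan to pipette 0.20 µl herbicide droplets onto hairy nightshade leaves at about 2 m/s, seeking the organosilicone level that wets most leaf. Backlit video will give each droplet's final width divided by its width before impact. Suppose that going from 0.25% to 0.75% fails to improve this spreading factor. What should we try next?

| Case | Divisor | Hidden behaviour | Score |
|---|---|---|---|
| Screen | Abundance controls | Outgrow background | Too low |
| Promoter | Standard's output | Falls with induction | Too high |
| Droplet | Imaged width | Can grow with surfactant | Too low |

Pipetted droplets can hold air bubbles, apparently more often in stronger surfactant. A droplet that is one-quarter air scores 9% low for its footprint, so we might abandon our best mixture.

Try reanalysis before reformulation. The screen needs a fitted background curve, but we can simply calculate a sound divisor.

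- Look for bubbles, and compare imaged widths with the liquid's own diameter, (6V/π)^(1/3), here 0.726 mm.
- Measure wetted area A at one time after settling, and rank by it, keeping volume and release height equal.
- For a dimensionless score, divide √(4A/π) by 0.726 mm.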